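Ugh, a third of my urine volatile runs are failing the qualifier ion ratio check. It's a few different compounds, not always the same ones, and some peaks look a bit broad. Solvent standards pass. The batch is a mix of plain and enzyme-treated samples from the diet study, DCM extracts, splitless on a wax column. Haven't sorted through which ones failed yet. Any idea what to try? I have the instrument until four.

My best bet is matrix coeluting with your target ions, especially in the enzyme-treated samples, since hydrolysis releases a lot of extra material. Next come weak peaks with noisy qualifiers, then a dirty liner or wet extracts, either of which could explain the broadening.

Spend fifteen minutes sorting failures by treatment, peak area and injection order. Meanwhile, run a DCM blank and a low standard, then overlay the ion traces for a few failed peaks.

If failures cluster in treated samples, or the ions have different apexes, it's interference. Run one bad extract in full scan, then choose cleaner ions or slow the ramp to 3 °C/min there. If the peaks are huge or fronting, dilute fivefold. If only tiny peaks fail, check integration and use SIM or longer dwell times.

If failures increase through the sequence, or the standard now looks broad, replace the liner and septum. Trim 20 to 30 cm off the column if that isn't enough. If only extracts stay broad, dry them over sodium sulfate.

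Save the last hour to reinject three failures, a passing sample and a standard. Get the full scan today, since you can choose ions offline. Flag anything still failing as unconfirmed rather than widening the tolerance.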